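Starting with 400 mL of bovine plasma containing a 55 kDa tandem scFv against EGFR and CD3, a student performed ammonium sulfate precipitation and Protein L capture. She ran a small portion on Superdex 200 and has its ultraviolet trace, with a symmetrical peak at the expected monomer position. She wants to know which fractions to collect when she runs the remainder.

Such a trace sums everything that survived capture, and each protein's contribution depends on its starting amount multiplied by the fraction retained. Plasma holds so much IgG that tiny retention gives appreciable contamination, although Protein L nominally ignores it. Albumin can arrive attached to product. Bovine kappa chains can arrive as a species near 50 kDa, close enough to hide within the monomer peak.

Each contaminant must therefore be handled through a property that distinguishes it.

1. IgG has an Fc, which the product lacks. Exchange into PBS at pH 7.2, load onto Protein G and retain what flows through. From ELISA, calculate removal as 1 − (IgG mass after / IgG mass before). Expect roughly nine tenths, but verify this and product recovery, since that expectation rests on a single construct.
2. Albumin complexes are larger. Reject the dimer shoulder on Superdex 200 and blot the remaining fractions for albumin.
3. Disulfide-linked kappa dimers halve in mass on reduction, whereas product does not. Silver-stain about 500 ng per fraction on nonreducing 8% gels and compare reduced samples.

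She should pool whichever monomer fractions these checks show to be cleanest.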